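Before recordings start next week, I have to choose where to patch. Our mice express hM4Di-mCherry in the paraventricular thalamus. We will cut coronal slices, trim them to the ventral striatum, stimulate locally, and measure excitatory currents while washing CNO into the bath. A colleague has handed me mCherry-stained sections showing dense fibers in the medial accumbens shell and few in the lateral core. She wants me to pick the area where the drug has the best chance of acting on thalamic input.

This is a fusion stain, so it may not show every thalamic axon. That would trouble me if we were injecting CNO into an intact mouse and listing the affected outputs. Inhibition at the cell bodies could then reach branches with no detectable tag, and I would want an unfused reporter to find them.

Our trimmed slices contain no thalamic cell bodies. CNO can engage hM4Di only on the cut axons and their terminals, which makes local receptor distribution the right guide. I can use the staining as it stands.

I will align the stained sections to the atlas, mark the levels with the densest label, and patch in the medial shell at those levels. For each cell I will record a stable baseline, apply CNO, and express the evoked current as a fraction of baseline, with receptor-free slices as the drug control. Afterward I will fix each slice and confirm that the recording site lay among labeled fibers. In the methods I will say that we selected sites by axonal receptor expression.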